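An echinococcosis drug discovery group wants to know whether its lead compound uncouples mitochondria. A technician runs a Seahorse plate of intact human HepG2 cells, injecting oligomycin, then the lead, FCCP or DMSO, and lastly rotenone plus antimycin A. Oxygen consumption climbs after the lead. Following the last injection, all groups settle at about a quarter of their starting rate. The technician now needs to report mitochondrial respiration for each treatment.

**1. Is there a reason to avoid subtracting the final rate?**

No, there is none here. Subtraction becomes misleading when the inhibitors fail to suppress respiration, as one laboratory has reported for intact Echinococcus multilocularis germinal layer cells. This plate contains human cells, and their oxygen consumption falls to a clear, low plateau. The standard correction applies.

**2. How should the technician calculate the results?**

She should take each well's final plateau as its non-mitochondrial rate and subtract it from the earlier readings. The corrected starting rate is basal mitochondrial respiration, and the corrected rate after oligomycin estimates proton leak. The corrected rate after the test injection shows how strongly the treatment drives respiration while ATP synthase is blocked. She then compares the lead with DMSO and FCCP across independent experiments and reports the concentrations.

**3. What can she conclude?**

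A rise above DMSO that occurs despite oligomycin and disappears with respiratory chain inhibition is consistent with uncoupling in HepG2 cells. Reduced staining with the membrane potential dye TMRE would strengthen that conclusion.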